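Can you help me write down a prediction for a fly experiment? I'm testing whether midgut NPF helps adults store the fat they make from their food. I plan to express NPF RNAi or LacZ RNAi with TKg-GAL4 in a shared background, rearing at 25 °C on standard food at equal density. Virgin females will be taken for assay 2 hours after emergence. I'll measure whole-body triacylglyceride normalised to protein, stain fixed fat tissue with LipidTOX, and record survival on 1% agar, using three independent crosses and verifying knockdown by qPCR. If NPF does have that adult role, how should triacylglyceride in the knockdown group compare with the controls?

A newly emerged fly carries fat that it accumulated as a larva, much of it in larval fat cells that survive metamorphosis and disappear over the first few days of adulthood. At 2 hours it has eaten little or nothing, so whole-body triacylglyceride reflects larval storage minus what the pupa consumed.

You should therefore predict about the same triacylglyceride in knockdown and control flies, even if NPF has the adult role you propose. That role has had almost no time or food to act on. LipidTOX will mostly stain larval reserves, and survival on agar will largely depend on them too. Confirming knockdown by qPCR would not make a negative result informative, and any difference at this age would point to an effect during development.

Collect the virgins as planned, but feed them on standard food for about five to seven days before assaying, keeping a 2-hour sample as a baseline. Your hypothesis then predicts similar starting values and lower triacylglyceride in the knockdown group after adult feeding.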